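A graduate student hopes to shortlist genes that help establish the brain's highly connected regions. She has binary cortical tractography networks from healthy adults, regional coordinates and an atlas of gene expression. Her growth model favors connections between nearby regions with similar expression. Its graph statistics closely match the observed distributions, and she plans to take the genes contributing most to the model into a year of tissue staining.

**1. Does the close match justify using this model to choose hub genes?**

It does not yet do so. The customary score, max(KS), is the greatest gap between cumulative distributions of degree, clustering, betweenness and edge length. It punishes misplaced short edges most, mainly through clustering. Misplaced long edges attract a smaller penalty even though they move hubs more. A well-scoring model may recover half or more of the short edges and almost none of the long ones, so her genes could be explaining hubs that real brains lack.

**2. How can she find out whether its hubs and long connections are right?**

She should first calibrate the score by gradually exchanging empirical edges for absent ones of similar length, each once. She should work shortest-first, longest-first and randomly, averaging about 30 runs and following all four components plus degree correlation. This matters because the size of the effect is not well established across networks.

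Next comes the decisive measurement. With bands split at about 30 and 90 mm, she should divide shared edges by empirical edges in each band, and false edges by generated edges. She should also rank-correlate model and empirical degrees. Both that correlation and max(KS) should fall within the range for pairs of her adults at equal parcellation and density.

**3. What else must hold before she orders antibodies?**

Expression should outperform a distance-only model and a model based on similarity between spatially smoothed random maps, since meaningless maps can earn equally good scores. It should also identify long edges. Within each 10 mm distance window, she should take the quarter of region pairs the rule considers most probable and compare the fraction actually connected with the window's overall density. If these are about equal at long distances, she needs a different rule before making a shortlist. Picking other simulations from the same rule is unlikely to repair the hubs.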